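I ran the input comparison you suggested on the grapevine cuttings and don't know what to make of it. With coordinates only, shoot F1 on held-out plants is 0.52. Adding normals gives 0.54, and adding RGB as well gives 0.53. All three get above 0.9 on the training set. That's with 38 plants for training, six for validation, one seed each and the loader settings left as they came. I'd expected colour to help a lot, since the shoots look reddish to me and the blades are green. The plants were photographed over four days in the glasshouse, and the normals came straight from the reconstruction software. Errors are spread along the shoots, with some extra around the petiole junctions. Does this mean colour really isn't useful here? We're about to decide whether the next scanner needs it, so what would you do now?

No, it only shows that this setup isn't benefiting from colour, so don't drop it from the scanner yet. With six validation plants and one seed, 0.52 to 0.54 is effectively a tie. My best bet is that all three models memorise coordinates, which fit the training plants well enough to leave colour unused.

First, print a batch at the network input to check that RGB is present and sensibly scaled, since default loaders can discard extra columns. Then train a random forest on colour alone, using your existing split and balanced classes. Also plot the red share of RGB for shoots and blades by imaging day.

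If colour separates them, retrain PointNet++ with position made unreliable. Jitter the training coordinates at 0.02, 0.04, 0.08 and 0.12 of plant height, with clipping off and colours and normals unchanged. It may take enough noise to wreck the shoots' shape, so judge by held-out shoot F1. Shifts of about 0.2 after unit scaling and tilts of 20 degrees are lower priorities. If separation holds only within days, glasshouse lighting is interfering, so correct each day's white balance and add brightness augmentation. If it fails even within days, inspect the clouds for background colour bleeding onto thin shoots. Check that petioles were labelled consistently too, although that would mainly explain the junction errors.

Then compare with and without RGB over four or five folds of all 44 plants. Tune jitter separately for each, including zero and small values, since heavy noise may hurt without colour. If the purchase can't wait, keep colour, because the contrast is visible and you can't recover it afterwards.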